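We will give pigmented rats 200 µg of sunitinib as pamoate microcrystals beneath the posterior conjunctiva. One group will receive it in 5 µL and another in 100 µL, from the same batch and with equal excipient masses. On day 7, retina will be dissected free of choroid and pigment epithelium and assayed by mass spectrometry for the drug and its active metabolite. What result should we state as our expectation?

Many reviewers would worry that melanin-bound drug will swamp the retinal measurement, but you are removing the pigmented layers.

The prediction turns instead on the fact that one long-lived store of drug is being laid over two very different areas. Where a store borders both its destination and a drainage system, widening it gives more access to both. Counting only the absorbing area leaves out half of the balance, and a store that empties sooner has less to offer at a late sampling time.

Your 100 µL bleb covers more sclera, but also meets more conjunctival blood vessels and lymphatics, which probably deplete it faster. Some may escape along the needle track too. Neither mechanism has been demonstrated. If you predicted from scleral coverage, you would design the assay around the wrong group being low, and might dismiss a real result as a dosing error.

State that the 5 µL injection should give the higher retinal concentration, provisionally by 3- to 20-fold. That range is empirical, rests on little evidence, and should not be extended to early peak levels. Set the quantification limit to suit the 100 µL group, and power for the bottom of the range: if the standard deviation of natural-log concentrations is 0.9, a threefold difference needs about 12 rats per group. Confirm the dose expelled at each volume, and record reflux for every eye.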